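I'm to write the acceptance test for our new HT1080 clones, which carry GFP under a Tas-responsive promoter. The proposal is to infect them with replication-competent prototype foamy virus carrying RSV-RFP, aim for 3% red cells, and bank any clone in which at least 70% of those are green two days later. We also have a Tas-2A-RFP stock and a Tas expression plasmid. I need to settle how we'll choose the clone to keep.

That cutoff would have me discarding good clones. With the RSV virus, a working HT1080 indicator lights up in only about one of every ten red cells on day two. To judge the indicator, I need cells known to contain Tas, and the 2A-linked marker picks those out. Most of them should be green.

I'll give each clone the two viruses in separate wells at low multiplicity, stop spread with 10 μM raltegravir at 24 hours, and read on days two and four. For 300 double positives in an RSV well, I need 300/(0.03 × 0.1) = 100,000 cells. Each clone's record will show RFP titer and the percentage of red cells that are green for both stocks.

High overlap with the linked virus is a pass, even if RSV overlap is poor. If both are poor, I'll transfect the Tas plasmid to test the indicator directly. If overlap grows by day four, I'll allow for later activation. I'll move the acceptance cutoff to the Tas-2A wells and bank a clone that passes there.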